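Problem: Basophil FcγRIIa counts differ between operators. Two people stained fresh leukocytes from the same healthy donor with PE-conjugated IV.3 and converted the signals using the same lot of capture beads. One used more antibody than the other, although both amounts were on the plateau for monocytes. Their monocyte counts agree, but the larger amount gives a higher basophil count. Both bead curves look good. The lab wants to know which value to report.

An IV.3 signal is the sum of bound FcγRIIa and a fraction of the cell's FcγRIIb, because the clone's preference for IIa is incomplete at saturating concentrations. The apparent count is roughly IIa + f × IIb, and f can grow as more antibody is added. Monocytes have mostly IIa and hardly show this. Resting basophils have around tenfold more IIb than IIa, as a rough guide, so both operators' values may be too high.

Do not simply choose the lower value or dilute further, which risks leaving IIa unoccupied. Generic Fc block and background subtraction will not fix it either. Repeat the assay with FcγRIIb blocked, and keep that block in every FcγRIIa measurement tube from now on.

1. Keep freshly washed cells in ice-cold azide buffer so that antibodies do not change surface receptor levels.
2. Apply a validated Fc block. Human TruStain FcX is a suitable starting choice.
3. Pre-incubate for about 15 minutes with 10 µg/mL unlabeled anti-FcγRIIb 2B6. Choose the aglycosylated N297Q form, which has little Fc-mediated binding.
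4. With 2B6 still present, add saturating IV.3-PE and gating antibodies. Wash cold after about 20 minutes.
5. Stain anti-mouse beads in the same experiment at the same IV.3 concentration, having established saturation on both beads and cells.
6. Fit log binding capacity to log fluorescence. Convert the sample and its fluorescence-minus-one control, then subtract the control.

This behavior has not been consistent across laboratories, so confirm the diagnosis in your own blood sample. B cells should stain without 2B6 and approach background with it, while monocytes hold steady. Titrate 2B6 upward if B cells remain positive. The unblocked minus blocked basophil count estimates the inflation. Also run a pair with and without Fc block, since some products and serum can interfere with detection.

Report the blocked value as antibody-binding sites per cell, which may be as low as half the receptor number. Leave out the 2B6 block when FcγRIIb is the target.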